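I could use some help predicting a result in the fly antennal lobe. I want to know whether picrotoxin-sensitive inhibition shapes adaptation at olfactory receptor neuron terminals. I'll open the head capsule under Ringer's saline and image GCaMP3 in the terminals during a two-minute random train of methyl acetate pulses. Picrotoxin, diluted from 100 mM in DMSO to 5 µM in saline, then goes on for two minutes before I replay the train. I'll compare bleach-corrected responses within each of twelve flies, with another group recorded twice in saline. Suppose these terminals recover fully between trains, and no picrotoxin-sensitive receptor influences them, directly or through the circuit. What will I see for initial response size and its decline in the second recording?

Let's draw the first recording. The early pulses give calcium transients whose sizes depend on their duration and spacing, and any adaptation shows up as the train continues. We then replay the same sequence to fully recovered terminals. Since we are supposing that picrotoxin has no receptor through which to influence them, any difference has to come from something else that changed between recordings.

One candidate is the DMSO, which the saline group never receives. Going from 100 mM to 5 µM is a 20,000-fold dilution, so we have 0.005% DMSO, or roughly 0.7 mM. Solvent effects on membranes and excitability generally become a concern at several tenths of a percent and above, around a hundred times our level. The added osmolarity is also only about 0.2% of the saline's. Matching the vehicle would be tidy, but we have no reason to expect a visible effect from it.

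The other candidate is drift from bleaching or an ageing preparation. That could shrink the second response, but it would need to survive the bleach correction and differ between groups to pass as a drug effect. Over about six minutes it should be small, and the flies recorded twice in saline measure it, provided their timing and bath handling match.

So we should see the second trace lie essentially on top of the first. The initial response will be the same size, with an after-to-before ratio near 1, and it will decline at the same rate and to the same extent. Whatever adaptation was present the first time will recur, because it does not depend on picrotoxin-sensitive inhibition. Across the twelve flies, paired differences should scatter around zero and look like those in the saline group.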